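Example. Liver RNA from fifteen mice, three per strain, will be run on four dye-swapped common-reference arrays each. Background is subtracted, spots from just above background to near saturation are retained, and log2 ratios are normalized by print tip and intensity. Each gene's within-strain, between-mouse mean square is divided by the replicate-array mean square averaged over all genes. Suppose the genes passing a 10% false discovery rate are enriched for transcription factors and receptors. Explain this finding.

I would first ask what your processing does to low-abundance transcripts, because transcription factors and receptors tend to give dim spots in liver.

The slide coating fluoresces, labelled cDNA sticks nonspecifically, and washing leaves uneven residue. These contributions barely affect a bright spot but can rival a dim one. Background subtraction removes their estimated average while leaving their noise, and taking logs magnifies that noise as the remainder approaches zero. Dye swaps and print-tip and intensity normalization correct systematic bias, but do not equalize the scatter.

That matters because each gene's between-mouse mean square contains its own technical variance, whereas your denominator is the average across all genes. Even with identical mice, a gene with three times the average technical variance has an expected ratio near three. With ten numerator degrees of freedom, that gives a nominal p value around 0.001. It requires a standard deviation only about 1.7 times the pooled value, which is quite plausible just above background. Bright, precise genes are penalized instead, and false discovery rate correction cannot repair these miscalibrated p values.

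Your enrichment is most likely an intensity artefact, and does not show that regulatory genes vary more between mice. Plot replicate-array variance against intensity, then retest using each gene's own error mean square, which has up to 45 degrees of freedom, or an estimate moderated towards an intensity-dependent trend. Repeat the enrichment against intensity-matched genes. I expect much of it to disappear, and would confirm any survivors by qPCR.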